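It is easy to mistake the unlit side of an irradiated mouse ear for an unchanged control. In fact its deeper skin loses melanin, for reasons still unexplained, so the lit side's gain looks larger than it is.

Virologists can similarly overrate entry into cells by dividing by a standard coat protein's score. That standard fails in some cell lines, probably because its own route is obstructed. In each case, the yardstick has changed independently.

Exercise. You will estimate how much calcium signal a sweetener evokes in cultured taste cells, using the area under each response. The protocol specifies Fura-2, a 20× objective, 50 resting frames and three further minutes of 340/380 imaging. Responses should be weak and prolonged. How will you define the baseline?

Solution. The area depends on a reference keeping step throughout. When a reference slips, its movement is credited to the thing measured. The 380 nm image corresponds to the unlit skin and the standard protein. Should it dim faster than the 340 nm image, false area accumulates, and the reverse erases real area.

Because Fura-2 can fade unequally at these wavelengths, the baseline must follow the drift. No separate control group supplies it here. Fit D(t) = a·exp(−bt) to the field's resting frames, permitting either direction, and extrapolate. Anchoring on the last frames would remove calcium that has yet to clear. Multiply each ratio by D(0)/D(t), subtract the corrected resting mean, and integrate.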